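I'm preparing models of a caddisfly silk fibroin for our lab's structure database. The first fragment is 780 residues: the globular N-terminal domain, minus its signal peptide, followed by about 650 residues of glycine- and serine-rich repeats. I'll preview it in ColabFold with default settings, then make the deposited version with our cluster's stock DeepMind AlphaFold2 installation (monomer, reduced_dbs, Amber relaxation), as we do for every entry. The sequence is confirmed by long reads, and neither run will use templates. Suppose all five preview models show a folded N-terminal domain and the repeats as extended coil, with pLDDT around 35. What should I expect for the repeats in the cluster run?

Both runs use essentially the same trained networks, so agreement is the natural expectation, provided they receive similar information. Five matching previews show that the result is stable across models, but all five draw on one alignment search.

Amber relaxation will not turn coil into a fold, since it makes restrained local adjustments to clashes and geometry. Templates are excluded in both runs, and the long reads settle the sequence. Real caddisfly silk gains structure from serine phosphorylation and bound metal ions, but neither pipeline sees those, so they cannot make the predictions diverge.

The alignment can. ColabFold uses MMseqs2, whose handling of compositional bias and subsequent filtering can leave low-complexity repeats with very little coverage. Your cluster's reduced_dbs preset uses jackhmmer against UniRef90, MGnify and small BFD. Despite the preset's name, it may return a much deeper alignment over 650 glycine- and serine-rich residues, recruiting unrelated repetitive proteins in many different registers. AlphaFold can read that periodic pattern as evidence for contacts and wind the repeats into a compact beta-solenoid or stacked sheets, sometimes with respectable pLDDT. Because the stock pipeline ranks monomers by mean pLDDT, and the repeats make up most of your chain, even one such model would probably come out on top. A preview score of 35 does not exclude this, as it only describes confidence given the preview's input.

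I would expect the N-terminal domain to reproduce well, and low-confidence coil remains my narrow favourite for the repeats. However, an ordered, spuriously convincing repeat region is a substantial risk, and I would not write the entry from the preview. Before depositing, compare alignment coverage across the repeats in the two runs. If a fold appears only alongside a mass of compositionally similar hits, annotate it as alignment-dependent and unsupported, whatever its score.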